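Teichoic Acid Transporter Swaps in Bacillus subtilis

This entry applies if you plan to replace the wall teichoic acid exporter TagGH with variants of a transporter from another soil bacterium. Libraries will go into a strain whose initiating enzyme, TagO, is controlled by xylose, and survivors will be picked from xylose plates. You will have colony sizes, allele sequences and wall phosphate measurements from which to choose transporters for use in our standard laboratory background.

Retest every hit with tagO under native control, in the medium you will use, before listing it as a replacement. In serotype 2 pneumococcus, most confirmed Cps23BJ flippase variants selected with induced pathway entry fail with native entry. No failure rate is established for TagGH swaps, but they also combine inducible entry with a lethal block.

1. Discard survivors lacking teichoic acid and retransform the other alleles. This removes suppressors, although it leaves in any variant that works only under selection conditions.

2. Keep low producers for now. Yield alone is a poor filter, since a flippase can give under half the normal polymer and still support some growth with native entry.

3. Build a tester with untouched tagO and an IPTG-inducible second copy of tagGH. Native entry is the essential feature. Adding more xylose to the selection strain does not reproduce the intended strain or medium.

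4. Place each variant at the native tagGH locus with IPTG present throughout. The second copy keeps cells alive even if the variant is inadequate.

5. Make matching strains with native tagGH and the unmutated foreign transporter at that locus. These show what full rescue and the starting level of activity look like.

6. Wash the cells and spot serial dilutions on the intended medium with and without IPTG. The induced plate shows that the cells are viable, while the uninduced plate asks whether the variant can sustain them.

7. If a variant grows without IPTG, delete the inducible tagGH copy, then confirm growth and teichoic acid production. A leaky promoter could otherwise be supplying the transport.

8. Enter variants that pass step 7 in the strain database as functional replacements, noting the medium and any growth defect. Enter the rest as rescuing only under the xylose selection conditions.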